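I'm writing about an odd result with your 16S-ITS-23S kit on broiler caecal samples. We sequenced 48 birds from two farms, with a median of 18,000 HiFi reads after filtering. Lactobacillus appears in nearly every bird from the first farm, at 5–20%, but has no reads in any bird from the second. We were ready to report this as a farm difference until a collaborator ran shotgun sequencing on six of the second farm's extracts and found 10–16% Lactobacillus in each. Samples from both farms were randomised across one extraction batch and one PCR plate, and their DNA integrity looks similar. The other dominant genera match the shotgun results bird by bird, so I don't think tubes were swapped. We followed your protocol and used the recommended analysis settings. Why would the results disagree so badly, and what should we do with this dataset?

My best bet is that the second farm carries different lactobacilli, which the workflow either names differently or fails to amplify. Operon profiling can miss an abundant genus while detecting it in other samples, so neither your depth nor the first farm's positives validate these zeros. This varies between workflows, so check yours as below. Please hold off reporting a farm difference. Your checks make handling errors and degradation unlikely.

1. The names may differ. Lactobacillus was split in 2020, and common chicken species now sit in Ligilactobacillus and Limosilactobacillus. Compare both tables by species and at family level. If the missing 10–16% appears there, reclassify both with one taxonomy.
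2. The primers may mismatch that farm's strains, which can remove one group while sparing the rest. Ask your collaborator to check both primer sites in the shotgun data, especially near the 3′ ends.
3. The analysis may have discarded the reads or left them unclassified. Check losses at primer trimming, length filtering and denoising, then adjust the responsible step or database.

The quickest test is to map unfiltered HiFi reads from those six birds against genomes of the species found by shotgun. Plentiful close matches mean reanalysis will rescue the data. None points to amplification failure, so repeat all 48 with corrected primers or V3–V4 sequencing, or use group-specific qPCR if only lactobacilli matter.

The other detected genera remain usable, but confirm any important absence independently. If the dropout is real, it inflates their percentages, so exclude lactobacilli from both farms and renormalise before comparing, and report that limitation.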